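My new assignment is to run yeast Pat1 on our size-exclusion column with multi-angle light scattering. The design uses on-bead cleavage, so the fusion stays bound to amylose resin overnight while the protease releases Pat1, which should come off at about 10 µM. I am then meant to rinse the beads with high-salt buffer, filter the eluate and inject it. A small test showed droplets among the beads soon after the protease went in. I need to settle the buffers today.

Resin and a filter can trap condensates just as a spin removes them. Pat1 condenses at submicromolar levels and withstands salt and glycerol, so rinsing is unlikely to free it. Arginine should, especially before the droplets have aged overnight. I will treat small bead digests within an hour of condensation with 0 to 750 mM pH-adjusted arginine, comparing cleaved Pat1 in the filtrate with the total on a gel. The lowest level giving nearly complete recovery goes into both cleavage and running buffers, once I confirm that cutting and resin binding tolerate it.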